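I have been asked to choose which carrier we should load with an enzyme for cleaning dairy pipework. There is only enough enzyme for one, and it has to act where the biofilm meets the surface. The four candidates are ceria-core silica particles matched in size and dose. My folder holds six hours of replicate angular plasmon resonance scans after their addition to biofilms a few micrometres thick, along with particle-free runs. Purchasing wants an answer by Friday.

My choice depends on who reaches the base, and six hours of resonance angles cannot settle that. Biofilm loosening can lower the angle for around eight hours, with or without penetration. The faint waveguide feature might vanish too. I need the reflectivity at the dip minimum, which rises as particles scatter light near the gold. I will fit unrescaled dips, subtract the injection value and the control's change, and shortlist the carrier with the largest, fastest sustained rise beyond replicate scatter. Because restructuring could mimic that, I want confocal confirmation before ordering.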